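A neuroscientist who labels silenced neurons with GFP would naturally assume that unlabeled synapses are active. Yet the silencing enzyme works even when expression is too low for GFP to show, so weak expressers are wrongly classed as controls. A yes-or-no label built on obvious examples consistently misassigns the less obvious ones.

**Exercise**

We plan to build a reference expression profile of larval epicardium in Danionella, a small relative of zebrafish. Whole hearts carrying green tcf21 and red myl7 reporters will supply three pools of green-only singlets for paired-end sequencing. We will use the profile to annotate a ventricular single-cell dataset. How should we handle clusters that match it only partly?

**Solution**

As with the synapses, a reporter threshold defines membership, although here an extra signal, rather than a missing one, would cause the error. In zebrafish at 96 hours, some ventricular tcf21-positive epicardium is faintly positive for myl7:mCherry-CAAX, through an unknown process. Green-only samples under-represent the ventricle and probably lean toward the outflow tract. Should Danionella do likewise, authentic ventricular clusters might match poorly and be dismissed.

Validate the reference before judging clusters. An extra signal can be seen, so locate double-positive cells in single confocal planes of intact, stage-matched hearts. If they are epicardial, sort them as an additional fraction, check for sarcomeric depletion relative to cardiomyocytes, and add them to the reference.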